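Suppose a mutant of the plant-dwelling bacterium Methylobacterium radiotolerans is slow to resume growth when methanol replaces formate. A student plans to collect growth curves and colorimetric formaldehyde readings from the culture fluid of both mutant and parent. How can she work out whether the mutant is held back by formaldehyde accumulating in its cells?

Measure formaldehyde in the cells as well as the fluid, in both strains, early and midway through the lag. A fluid reading reflects release minus removal, so it cannot fix how much the cells retain. In the related M. extorquens PA1, lagging ΔttmR cells release a large excess while remaining viable and normal inside. Whether this species does likewise is unknown.

To derive the internal concentration C, consider a pellet whose total cell volume V is cell number times volume per cell. It contains an amount C × V. Bead-beating it in a buffer volume R spreads that amount into a lysate of concentration L, which a Purpald assay measures. Thus L × R = C × V, giving C = L × R ÷ V.

Trapped medium contributes its own volume times the external concentration, so subtract that from L × R. Spike one lysate to verify recovery, and count colonies at both times.

If C exceeds the parent's while viability falls, pursue toxicity. If only the fluid is high, withhold that diagnosis and follow both pools and viability through a full time course.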